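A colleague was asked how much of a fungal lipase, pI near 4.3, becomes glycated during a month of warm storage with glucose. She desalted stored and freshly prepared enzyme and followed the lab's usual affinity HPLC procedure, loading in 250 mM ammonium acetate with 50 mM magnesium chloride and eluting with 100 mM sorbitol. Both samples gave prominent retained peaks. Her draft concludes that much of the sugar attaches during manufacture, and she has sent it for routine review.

The conclusion is premature. On a boronate column, this much ammonium acetate and magnesium can cause an acidic protein to adsorb without being glycated. A prominent peak from fresh lipase should prompt a check of the buffer before anyone investigates manufacturing. The weak eluent may also leave protein behind, and the two errors cannot be assumed to cancel.

I recommend repeating the work on fresh and stored enzyme, both cleaned by size exclusion. Omit magnesium and dissolve ammonium acetate at 7.71 g/L (100 mM), adjusting to pH 8.6 with sodium hydroxide. Make the eluent from the same buffer with 72.9 g/L sorbitol (400 mM). For a TSKgel Boronate-5PW column of 7.5 × 75 mm, set 40 °C and 0.8 mL/min. Load for 6 minutes, elute for 10, wash with 100 mM acetic acid for 5, and re-equilibrate.

The essential addition is a salt series with replicate injections of both samples. Adopt the concentration at which fresh lipase binds least and the areas remain consistent. Going below 100 mM may cost repeatability, although experience is limited to one enzyme and column type, so she must locate that boundary herself. She should then establish that stronger sorbitol gives no larger peak.

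Expect the stored sample's peak to shrink as well. Intact mass spectrometry will show whether that matters: the unretained pool should contain few molecules with glucose additions of 162 Da, and extra salt is warranted only if many escape. Examine the retained pool too. Storage can create unglycated variants, including one 18 Da lighter, that still bind and survive any control subtraction.

The revised draft should give apparent glycation for both samples as retained area divided by retained plus unretained area, after blank correction at 280 nm. If she wants activities and the lipase is alkali-sensitive, she should acidify the fractions with acetic acid on collection while keeping the loading buffer alkaline.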